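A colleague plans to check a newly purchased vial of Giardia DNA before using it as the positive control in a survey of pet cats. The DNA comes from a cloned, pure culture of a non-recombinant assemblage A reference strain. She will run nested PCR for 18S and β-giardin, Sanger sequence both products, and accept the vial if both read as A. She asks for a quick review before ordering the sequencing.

Compare both sequences with references for each assemblage, and accept the vial if both are clean A. Include blanks through both PCR rounds, since nested reactions readily pick up stray product.

Agreement between these two loci does mislead in another setting. DNA from cat faeces can read as clean F at both and still give potentially zoonotic B at glutamate dehydrogenase (GDH), most likely because each assay has its own preference among assemblages. Such a cat might hold two parasite populations, or parasites with genes from two assemblages. Her survey samples will therefore need all three loci if she wants to assess zoonotic carriage.

This vial, however, comes from a pure clone that is known to be non-recombinant. It has no second population to overlook and no locus inherited from another assemblage. GDH would only repeat what the other two say, so the plan needs no extra locus. She should order the two sets of reads and put the control into use if they match A and the blanks are negative.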